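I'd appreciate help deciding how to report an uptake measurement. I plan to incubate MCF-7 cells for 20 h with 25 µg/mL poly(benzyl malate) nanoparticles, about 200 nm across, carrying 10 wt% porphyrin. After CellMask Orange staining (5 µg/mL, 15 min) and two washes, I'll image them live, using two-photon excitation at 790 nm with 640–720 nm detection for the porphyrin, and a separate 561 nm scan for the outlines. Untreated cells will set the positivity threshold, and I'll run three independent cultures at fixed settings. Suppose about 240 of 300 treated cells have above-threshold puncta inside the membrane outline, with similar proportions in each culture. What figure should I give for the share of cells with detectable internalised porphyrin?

The arithmetic gives me 240 out of 300, so what I need to consider is whether those puncta are porphyrin and whether they are inside.

Could they be CellMask? The dye can be excited by two photons, has a red emission tail and gradually enters endosomes. To inflate the count, though, it would have to be brighter in treated cells than in the cells that set the threshold. Provided the untreated cells get the same staining and are imaged after a similar delay, both that signal and autofluorescence are already accounted for. The 640–720 nm window also favours porphyrin emission strongly.

Could they be particles stuck to the surface? Two-photon sections are roughly one to two micrometres thick, so particles on a thin cell edge could appear internal. However, the body of an MCF-7 cell is several times thicker, and a cell is misclassified only if all its counted puncta are external. After 20 hours, ample time to endocytose 200 nm particles, I would expect that in few cells when the section passes through the cell body. A single section could equally miss some puncta, which the word "detectable" allows for.

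I would report that about 80% of cells (240 of 300, across three independent cultures) had detectable internalised porphyrin after 20 hours at 25 µg/mL of nanoparticles. I would give the three culture percentages alongside it. The binomial 95% interval is roughly 75–84%, treating cells as independent.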